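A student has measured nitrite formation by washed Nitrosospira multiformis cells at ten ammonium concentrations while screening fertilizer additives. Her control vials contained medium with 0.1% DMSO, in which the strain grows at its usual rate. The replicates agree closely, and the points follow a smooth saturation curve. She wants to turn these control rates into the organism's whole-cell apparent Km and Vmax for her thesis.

Fitting these controls as uninhibited cells could understate both parameters by roughly 10% to a third. DMSO at 0.1% can do this without slowing growth, and N. multiformis seems more susceptible than Nitrosomonas europaea.

To see why the curve looks healthy, start from v = Vmax × S/(Km + S) and let the solvent multiply both parameters by f:

v = f × Vmax × S/(f × Km + S).

This remains a perfect hyperbola. At low substrate concentration S, f cancels, leaving Vmax × S/Km. At saturation, the rate becomes f × Vmax. Neither fit quality nor Vmax/Km therefore reveals f.

Finding it requires a solvent-free comparison, and mixed results across labs rule out borrowing a value. Split four independent washed cultures between plain medium and 0.1% DMSO, and fit saturating curves at matched pH and temperature. For each parameter, take each culture's ln(DMSO/plain), then calculate exp(mean ± 3.18 × SD/√4). Reuse the controls only if both 95% intervals fall inside a preset tolerance. Report the solvent-free estimates as the reference.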